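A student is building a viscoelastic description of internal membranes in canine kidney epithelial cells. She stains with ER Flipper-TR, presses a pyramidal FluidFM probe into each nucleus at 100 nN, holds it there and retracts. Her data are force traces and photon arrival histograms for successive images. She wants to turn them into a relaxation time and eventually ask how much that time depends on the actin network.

Begin with what the photons measure. Fit a two-exponential reconvolution, fixing the short component within each image. The long lifetime, L, increases with lipid packing and serves as an indirect tension readout. Obtain it separately for the envelope, ER and contact site.

Let baseline be L0. Indentation adds a response A, so the last image in contact gives L1 = L0 + A. The loading response is therefore L1 − L0.

Between that image and the first after retraction, the signal can lose R through relaxation, change by D through drift or continued creep, and gain S from the act of withdrawal:

L2 = L1 − R + D + S

W = L2 − L1 = S + D − R

An ordinary decay fit assumes S is zero. But R cannot be negative, so even extremely slow relaxation gives W no greater than D. If W exceeds D, something has been added. After deep indentation with a pyramid, expect just that in both envelope and ER. Renewed stress is the probable explanation, although membrane dragging on the tip remains untested.

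The procedure follows from these terms. To capture W, take 18–40 second images before contact, through the hold and immediately after retraction, then another about five minutes later. Fix hold duration and retraction speed. To estimate D, record untouched cells and cells held indented for the same total time. Never fit a positive W as passive relaxation.

To study R, make S small by switching to a sharpened cylinder of similar stiffness, with a 1 µm aperture and 50° bevel. Expect W near or slightly below zero. Its more local load can also uncover actin effects that pyramids mask. Run a force series at 1 µm/s, anticipating puncture around 10–50 nN for cylinders and 50–100 nN for pyramids, and treating 150 nN as penetrating.

These expectations have thin support from a single human line, so measure W in a canine pilot.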